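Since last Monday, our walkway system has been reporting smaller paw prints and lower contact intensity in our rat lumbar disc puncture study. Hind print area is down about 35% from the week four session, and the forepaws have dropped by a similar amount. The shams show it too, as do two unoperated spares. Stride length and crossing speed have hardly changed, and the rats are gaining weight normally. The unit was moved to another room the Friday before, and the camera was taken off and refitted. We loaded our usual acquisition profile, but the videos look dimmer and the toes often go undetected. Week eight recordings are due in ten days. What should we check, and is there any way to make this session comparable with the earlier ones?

The camera is most likely getting less light because its aperture was nudged during refitting. A saved profile won't restore lens settings, and the same drop in forepaws and unoperated rats points firmly to the equipment.

Check these in order, using a week four video as your reference:

- Compare the aperture and focus with their old positions, and confirm the actual gain and exposure.
- Check the walkway light's connections, brightness and seating against the glass, then clean the glass.
- Darken the room and take a fresh background image, since stray light hides faint toes.
- Match the old camera distance and recalibrate, although unchanged strides suggest the scale is close.

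Run the spares after each adjustment until toes reappear and their values approach earlier ones. Then lock the lens rings and photograph the setup.

The best rescue is to repeat the session this week, noting the actual postoperative day. Otherwise, keep stride length and speed, and use timing measures cautiously because faint contacts shorten apparent stance. Lowering the threshold may recover some toes, but no single multiplier will restore area or intensity. Hind to fore ratios or values relative to same-day shams are reasonable secondary analyses.

If you can't match the old images by week eight, optimise the setup and compare groups within each session.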